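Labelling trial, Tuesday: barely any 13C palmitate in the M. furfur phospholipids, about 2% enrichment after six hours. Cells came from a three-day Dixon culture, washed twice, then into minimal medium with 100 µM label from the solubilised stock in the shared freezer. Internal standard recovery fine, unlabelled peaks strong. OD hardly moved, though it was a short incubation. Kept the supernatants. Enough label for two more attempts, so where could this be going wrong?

Most likely the cells were barely making phospholipid. After three days in Dixon they were probably near stationary phase and full of stored lipid, which would dilute any label taken up. The flat OD fits, though six hours proves little.

The shared stock is the other suspect. Palmitate can drop out on thawing, and if it was solubilised in Tween, especially Tween 40, I added a large excess of unlabelled fatty acid too. Brij-58 would also be a concern, since M. furfur can fail to grow on palmitate in it, whether through inhibition or poor delivery.

Before using more label, I'll check the stock recipe and run the stock and saved supernatants, with and without hydrolysis. Lots of unlabelled palmitate after hydrolysis would implicate the carrier or Dixon carryover. Label still near 100 µM would mean poor uptake. If the stock is right but the label has gone, I'll look in the neutral lipids for storage, then consider oxidation or loss to plastic.

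Next I'll rehearse with unlabelled palmitate, freshly dispersed in warm Tergitol NP-40 (1% final, not Nonidet P-40), which permits growth on palmitate without feeding the cells itself. I'll use an overnight culture washed and adapted to minimal medium. If it won't grow, I'll add a little oleate. Once it grows, I'll prepare the label in the same carrier and label at low cell density in glass, sampling at 0, 6, 24 and 48 hours. The last portion stays in reserve for a smaller culture at a higher concentration, in case 100 µM runs out.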